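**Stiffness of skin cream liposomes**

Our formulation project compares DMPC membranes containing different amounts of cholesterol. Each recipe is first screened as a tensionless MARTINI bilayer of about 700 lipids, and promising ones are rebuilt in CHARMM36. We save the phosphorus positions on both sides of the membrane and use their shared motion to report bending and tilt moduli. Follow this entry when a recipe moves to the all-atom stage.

1. Estimate each recipe's decoupling wavevector qd, above which leaflets stop undulating together. The screening box may be too small because qd changes with the model: DPPC has about 1.1 nm⁻¹ in MARTINI and 0.82 in CHARMM36. Cholesterol can raise it substantially, at least in MARTINI.

2. Compute L = √(Na/2) from lipid count N and area per lipid a. Require at least four distinct nonzero values of q = (2π/L)√(i² + j²), with integer i and j, below 0.9qd, because there are three unknowns.

3. Start near 1,800 lipids and allow microsecond-scale sampling when targeting 5%, since long all-atom waves relax slowly. This size rests on DPPC alone, so treat it as provisional.

4. Form C = Re⟨h₊h₋*⟩ from both surfaces' Fourier amplitudes. Fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] for bending modulus κ, tilt modulus κθ and qd. Fixing qd at a borrowed value can bias the moduli.

5. Repeat step 2 with the fitted qd. Enlarge any box that fails, because time cannot add wavevectors.

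6. Vary the cutoff and compare equal-magnitude modes to expose the uncertainty.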